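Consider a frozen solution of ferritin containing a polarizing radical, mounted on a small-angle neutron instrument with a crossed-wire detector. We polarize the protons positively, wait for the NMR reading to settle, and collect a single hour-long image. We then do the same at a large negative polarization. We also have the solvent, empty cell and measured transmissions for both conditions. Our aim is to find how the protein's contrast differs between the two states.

You may recall that these detectors can cause trouble when a repeating cycle is sliced into frames. A tiny response pattern locked to those frames survives mean subtraction and leaks along the wires into low Q, so we must subtract an identically cycled blank. But look at how we counted today. Each state is one steady exposure, with no frame sequence for a pattern to follow. We therefore proceed normally. Normalize each image to the monitor, correct for its transmission, subtract the corresponding cell and solvent backgrounds, and compare the curves.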